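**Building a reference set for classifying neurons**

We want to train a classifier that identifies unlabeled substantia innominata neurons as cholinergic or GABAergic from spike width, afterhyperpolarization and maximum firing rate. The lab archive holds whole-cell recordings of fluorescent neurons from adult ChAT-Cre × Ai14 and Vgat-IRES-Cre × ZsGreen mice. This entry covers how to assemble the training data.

Most people would first assign each recording a class by genotype. That risks teaching the classifier to call cholinergic firing GABAergic, because the Vgat cross can also light up most cholinergic neurons here.

1. **Set aside the Vgat cross recordings.** Their fluorescence reflects Cre expression at any point in life, so it cannot establish adult identity.
2. **Replace them using Cre-dependent AAV.** Give eight-week-old Vgat-IRES-Cre mice about 30 nl and patch after four weeks. Only adult Cre activity then produces label.
3. **Validate the replacements.** Vgat in situ hybridization tests identity, while injected Cre-negative littermates reveal leaky expression.
4. **Provisionally retain the ChAT recordings.** This cross generally matches virus for specificity, so repeating them gains little.
5. **Stain the ChAT cross for ChAT.** Outcomes vary among laboratories and individual mice. Require staining in at least 95% of reporter-positive cells in the substantia innominata, and drop animals with obvious stray expression.
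6. **Train only on validated groups.** Cross-validation scores agreement with your labels and cannot establish that they are correct.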